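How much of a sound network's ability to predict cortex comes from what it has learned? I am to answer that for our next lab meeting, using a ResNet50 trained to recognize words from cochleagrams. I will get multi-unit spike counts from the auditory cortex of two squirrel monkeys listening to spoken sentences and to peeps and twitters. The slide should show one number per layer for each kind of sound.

The number is a subtraction, so everything hangs on what I subtract. Shuffling the checkpoint's weights is tempting because it preserves their distribution. But for this network and preparation, shuffled weights predict worse than newly initialized ones, and far worse for monkey calls. I would be crediting that extra deficit to learning.

So I'll construct the ResNet50 from its defaults, under several seeds as a precaution. Nothing learned gets loaded, including biases and normalization statistics. The fixed preprocessing stays identical. Every layer gets the same cross-validated, time-lagged ridge readout, with sentences and calls scored separately.

The slide also needs a linear model on a good spectrogram, to show what is achievable without a network. I'll take a 211-filter cochleagram covering 50 to 8000 Hz, with 87.5% overlap, downsampled to 20 Hz.

I shouldn't tell the group that shuffling harms every architecture, since that isn't established. For ours, I'll plot the trained score minus the mean freshly initialized score and put the cochleagram result beside it.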